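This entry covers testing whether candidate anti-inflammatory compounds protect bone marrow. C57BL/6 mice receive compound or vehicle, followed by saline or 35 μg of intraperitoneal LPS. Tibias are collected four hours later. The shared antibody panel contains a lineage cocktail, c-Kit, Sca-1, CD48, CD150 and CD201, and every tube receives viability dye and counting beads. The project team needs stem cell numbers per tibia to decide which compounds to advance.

1. Define stem cells in every arm as live, single, Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ events. LPS alone should leave this total roughly unchanged at four hours.
2. Never add CD201 to that definition or exchange Sca-1 for it. LPS rapidly suppresses CD201 on cells that remain present. The resulting false depletion would let a compound that merely preserves CD201 appear to save cells.
3. Divide stem cell events by bead events, multiply by beads added, and divide by the fraction of tibial marrow stained. This corrects for partial sampling.
4. List CD201 intensity, percentage positive and both subset counts separately, using a fluorescence-minus-one boundary. A compound that changes the subsets without changing the total has affected phenotype.
5. Keep CD201⁻ cells in the total, because lacking this marker does not make them contaminants.
6. Overlay Sca-1 and c-Kit across arms. If intensities and totals both move, compare counts with and without Sca-1, since progenitors may have entered the gate.
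7. Pilot a time course for any new dose, strain, stimulus or harvest time, because evidence for a stable total is slim. Claims of preserved function require transplantation.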